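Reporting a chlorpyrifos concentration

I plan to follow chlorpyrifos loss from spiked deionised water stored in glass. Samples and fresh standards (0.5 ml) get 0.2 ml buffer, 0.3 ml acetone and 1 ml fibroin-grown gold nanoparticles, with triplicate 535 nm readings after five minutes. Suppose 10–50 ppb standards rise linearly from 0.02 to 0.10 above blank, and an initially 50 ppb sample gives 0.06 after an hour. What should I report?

The calibration slope is 0.08 absorbance units over 40 ppb, or 0.002 per ppb, and the line passes through zero. A reading of 0.06 above blank therefore corresponds to 30 ppb. Samples and standards both undergo the same fourfold dilution, with the same buffer, acetone and reaction time, so no dilution correction is needed.

The main difference between them is the hour of storage. An aged sample could contain hydrolysis products, and a sulfur-bearing fragment might interact with gold and contribute signal that fresh standards lack. To matter, a substantial share of the parent would have to break down. In near-neutral water at room temperature, however, chlorpyrifos hydrolyses over weeks or longer, so conversion in an hour should be well below one percent.

Storage also gives this hydrophobic compound time to adsorb to the vessel or escape into the air. That loss does not cancel against fresh standards, but it should not, because it is a real fall in the concentration being followed. Acetone added to a withdrawn aliquot cannot recover material left on the storage vessel. These routes affect the explanation of the loss while leaving the measurement valid.

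The result to report is about 30 ppb chlorpyrifos remaining in the water after one hour, a fall of about 20 ppb, or 40%, from the initial 50 ppb. It should be described as loss from solution, since degradation is unlikely to account for it. A solvent rinse of the emptied vessel would show how much is on the glass.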